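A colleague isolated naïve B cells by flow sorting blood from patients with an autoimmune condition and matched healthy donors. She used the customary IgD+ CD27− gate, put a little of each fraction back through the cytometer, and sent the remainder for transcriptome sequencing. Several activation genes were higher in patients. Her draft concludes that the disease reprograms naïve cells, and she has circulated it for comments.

The conclusion may be right, but her purity check shows only that the sorter collected what she asked for. Memory cells inside that gate would go unnoticed, and an excess in patients could produce this signature.

She should not assume the worst. Although memory cells can make up almost a third of a computationally gated CITE-seq naïve population, in proportions that change with disease, flow-sorted fractions from healthy adults appear largely unmutated. That contrast is unexplained, and the evidence is sparse and mixed, so her own samples must decide.

The essential revision is to assemble receptors from each donor's reads, record isotypes and count mutations per sequence. Light mutation can occur in autoimmune naïve fractions without establishing contamination. She should compare switched or heavily mutated sequences between groups, following any imbalance with a sensitivity analysis or single-cell confirmation.

Re-sorting with CD20, CD21 and CD24 is worth considering only if contamination emerges. Those gates reduce recovery, have been assessed only computationally and outside autoimmunity, and should not be expected to eliminate the confounding.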